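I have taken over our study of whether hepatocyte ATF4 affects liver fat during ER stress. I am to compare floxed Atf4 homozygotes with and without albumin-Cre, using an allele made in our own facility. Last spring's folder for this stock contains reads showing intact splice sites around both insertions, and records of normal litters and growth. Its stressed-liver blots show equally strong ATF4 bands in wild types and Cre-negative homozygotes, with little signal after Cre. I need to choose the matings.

Floxed controls mislead when the insertion has already damaged the gene, as reported for Atf4 MGI:4360510, whose cassette disrupts the first splice donor and leaves it null without Cre. That is why an untested line needs junction sequencing and an induced comparison with wild types. Ours is a different allele, and the folder shows that this stock has passed both checks, with protein measured in liver. I have no reason to repeat them. I will mate Cre-positive homozygotes to Cre-negative homozygotes and use the Cre-negative littermates as controls.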